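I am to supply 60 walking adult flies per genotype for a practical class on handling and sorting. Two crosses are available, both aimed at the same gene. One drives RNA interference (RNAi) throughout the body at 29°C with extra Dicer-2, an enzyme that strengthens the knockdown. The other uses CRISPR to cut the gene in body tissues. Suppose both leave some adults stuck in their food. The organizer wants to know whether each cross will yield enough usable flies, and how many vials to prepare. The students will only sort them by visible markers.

Two methods giving the same stuck flies reminds me of the Drosophila gene pkm. Strong RNAi and CRISPR in body tissues both leave adults stuck in the food there, yet flies that inherit a disabled copy from each parent don't get stuck. So if I wanted to say that my gene is required for movement, I would first need such inherited null mutants, confirmed by sequencing.

But the organizer is asking for a head count. Nobody in this class will conclude anything about the gene. A stuck fly is equally unusable whether the cause is loss of the target or a side effect of the reagent, so a mutant could not change my answer. Direct counts will do.

First, I'll set up several vials of each cross with the food, temperature and number of parents that I will use for the class. I'll remove the parents after the same interval in every vial.

Second, I'll invert the vials before adults emerge. That keeps immobile flies from vanishing into the food, so I can see what each cross really produces.

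Third, I'll collect daily, pick out the wanted genotype by its markers, and record walking and immobile adults separately. I'll hold the walkers until they reach the age needed for the class and count those that are still usable.

Fourth, I'll divide 60 by the average number of usable adults per vial, round up, and add a few spare vials. If a cross gives almost none, I'll tell the organizer that it is unsuitable.

My note will state how many usable adults each cross yields under these conditions and how many vials to prepare. I'll set up the crosses today and order food on the basis of those counts.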